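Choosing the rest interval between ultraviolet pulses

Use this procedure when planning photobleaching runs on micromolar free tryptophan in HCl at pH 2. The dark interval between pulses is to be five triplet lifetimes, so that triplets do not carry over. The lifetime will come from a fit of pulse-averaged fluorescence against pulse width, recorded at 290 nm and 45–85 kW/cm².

In unbuffered acid, these curves rise at widths of 0.5–10 µs, overlapping triplet relaxation. A lifetime fitted to them, and any interval based on it, could therefore be wrong.

1. Add 40 mM HEPES, because this makes the rise negligible while sub-millimolar amounts do not.
2. Readjust to pH 2, since HEPES takes up some acid.
3. Scan at the highest irradiance to verify that the curve no longer rises.
4. Fit the triplet lifetime and set the interval to five times that value. Use the same solution for bleaching so that the lifetime still applies.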